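When does an inhibitor's effect overstate its target's role? In sea urchin embryos, Smad6 is used to block the BMP signal, expanding the ciliary band on one side. A slightly larger dose expands it all round, probably because Smad6 also interferes with the related signal Nodal.

In honey testing, the antibacterial activity lost on adding catalase is credited to peroxide, which that enzyme destroys. However, catalase also eases inhibition by methylglyoxal, for reasons still unsettled. In each case, the reagent reaches a second process that works in the same direction as the first.

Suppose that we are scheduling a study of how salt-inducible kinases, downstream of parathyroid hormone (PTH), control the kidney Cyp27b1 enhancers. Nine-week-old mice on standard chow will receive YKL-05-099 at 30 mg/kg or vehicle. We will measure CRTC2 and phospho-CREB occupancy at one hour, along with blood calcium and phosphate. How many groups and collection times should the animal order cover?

Ordering for two groups assumes that the drug reaches the enhancers by a single route, and any second route would be counted with the first. The kinases correspond to BMP or peroxide, and PTH to the overlooked partner, although here the partner is increased. YKL-05-099 can raise serum PTH, probably causing a phospho-CREB response as large as the hormone's own. We would mistake that for a direct result of kinase inhibition.

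The schedule must therefore reveal whether the inhibitor raises its pathway's upstream hormone. Experience differs among labs, so establish this in our mice.

1. Order for YKL-05-099, the unrelated SK-124, PTH and each matched vehicle.
2. Allow serum cohorts for PTH and FGF23 at 0.5, 1, 3, 6 and 24 hours. Normal calcium and phosphate don't exclude a PTH rise.
3. Collect chromatin 30 minutes after PTH and one hour after the inhibitors.
4. Confirm CRTC2 recruitment by both drugs before interpreting differences.
5. Reserve animals for PTH blockade, which should remove indirect effects and spare direct ones.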